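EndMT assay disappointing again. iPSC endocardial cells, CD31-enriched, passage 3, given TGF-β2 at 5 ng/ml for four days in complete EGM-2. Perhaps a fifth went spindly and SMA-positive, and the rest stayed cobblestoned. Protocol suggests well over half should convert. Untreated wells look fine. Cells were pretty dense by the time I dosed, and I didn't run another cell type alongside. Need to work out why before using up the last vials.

My best bet is that the cells were too dense, with complete EGM-2 adding to the problem. Established junctions restrain EndMT, and FGF2 and VEGF oppose it. Weak TGF-β2 comes next, then a poorly responsive batch.

I'll run one small pilot, using spare cells or a single vial:

- I'll compare dosing at 30 to 40% confluence with dense wells, each in complete medium and medium without FGF2, VEGF and hydrocortisone, keeping 2% serum. Any SB431542 from expansion needs washing out, since it blocks the receptor.
- Each gets 0 or 5 ng/ml fresh TGF-β2, replaced every two days. Extra sparse wells in the reduced medium get the old stock or 10 ng/ml fresh.
- I'll stain for nuclear SMAD2/3 after an hour, with fibroblasts alongside. A response only to fresh stock implicates the old ligand, while a response only in fibroblasts points to my cells or medium.
- At days four and six, I'll score SM22 and VE-cadherin loss alongside SMA, which can lag.

If signalling is intact but sparse cells still won't convert, I'll add BMP2 at 50 ng/ml, then fall back on an earlier passage or a fresh differentiation. CD31 enrichment also retains vascular endothelium, so at that stage I'll stain for CLDN5 (vascular) and LEPR (endocardial). If the culture is mixed, I'll pilot sorting CD144+ LEPR+ CLDN5− cells with antibodies against extracellular epitopes and dose them beside the CLDN5+ fraction, since better conversion isn't guaranteed. The other vials stay frozen until a condition works.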